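For about six hours after live yeast land on cultured gut cells, electrical resistance across the layer rises. That normally means tighter junctions, but here the yeast may just be adding resistance themselves. Next to yeast-free wells, a layer that is starting to leak can look improved.

My other reading was on old marrow cultures, whose mast cells take up antibody stains nonspecifically, probably in their granules. Next to a tube without those antibodies, they look like different blood lineages. In both, merely adding the material moves the reading, and the blank can't show it.

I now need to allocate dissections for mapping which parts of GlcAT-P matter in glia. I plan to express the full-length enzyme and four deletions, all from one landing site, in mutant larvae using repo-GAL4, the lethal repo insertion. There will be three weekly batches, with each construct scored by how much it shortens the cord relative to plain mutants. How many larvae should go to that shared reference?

My reference is another blank with the whole addition missing. Any effect of the addition itself will offset every comparison, and replication will only make the wrong number more precise. The driver stands where the yeast and antibodies stood, though no mechanism is shared. From the little evidence available, one copy makes these mutant cords nearly one and a half times as long, possibly through repo dosage. A deletion with substantial activity could then match plain mutants, and I would label a dispensable region essential.

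So the shared reference must be homozygous mutants with one copy of the same driver chromosome and any reporter used with the constructs. I will pilot that group against the full-length enzyme first, to see whether there is rescue to map, and set sample sizes from that difference and its scatter. With five constructs sharing it, the driver-only group gets roughly twice as many larvae as each construct. It goes into every batch, along with wild types, and each construct's shortening will be calculated from it.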